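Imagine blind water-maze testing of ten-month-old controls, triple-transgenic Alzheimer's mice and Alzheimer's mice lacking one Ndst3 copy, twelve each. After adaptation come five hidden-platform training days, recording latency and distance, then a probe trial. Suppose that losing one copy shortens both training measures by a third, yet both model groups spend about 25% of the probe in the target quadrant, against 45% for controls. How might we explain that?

Let's put speed on the board first, since better swimmers escape sooner. Suppose, roughly, that the Alzheimer's mice take 45 seconds at 20 cm/s, covering 9 metres. Cutting latency to 30 seconds by speed alone would require 30 cm/s and leave the path at 9 metres. Our path falls to 6 metres, so speed is unchanged. Swimming ability doesn't explain the gain.

Next we ask whether a mouse can save a third without knowing the location. A typical 120 cm pool covers about 11,000 cm². Sweeping a strip 10–15 cm wide at 20 cm/s, a random swimmer needs roughly 40–55 seconds to hit the platform, and a wall-hugger often times out. A mouse circling at the right distance from the wall completes a lap of about 2 metres in 10 seconds. Even occasional use of that strategy could supply the whole improvement, while giving 25% in every quadrant.

Could the probe hide a real memory? Controls reach 45%, so the test works. Both model groups sit at chance, however, where differences in weak memory are compressed. A mouse might also check the right place for five seconds and move on, which in a 60-second probe would add only about six percentage points. We could miss that, but hardly a control-like preference. If the probe comes a day later, learning followed by forgetting is also possible.

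So we conclude that losing one Ndst3 copy improves escape efficiency without demonstrating rescued spatial memory. The likeliest explanation is better procedural searching, with less wall-hugging or more systematic circling. We should classify the existing tracks and examine initial heading and early-probe proximity to the platform site. Direct training paths with overnight relapses would favour poor retention instead, which we could confirm by comparing immediate and 24-hour probes.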